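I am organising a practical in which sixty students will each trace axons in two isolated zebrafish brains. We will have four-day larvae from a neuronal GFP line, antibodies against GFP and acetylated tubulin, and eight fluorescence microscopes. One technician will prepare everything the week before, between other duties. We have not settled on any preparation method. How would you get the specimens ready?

Start with the fact that one person must produce many copies of the same preparation. A technique that is comfortable for a single specimen can be impractical in quantity, and preservation is often chosen by habit before anyone has considered how the pieces will be separated.

Here, habit would mean paraformaldehyde followed by about ten hours of dissection for 120 brains. You could not count on an enzyme to rescue those larvae afterwards.

Choose trichloroacetic acid (TCA) from the outset. It leaves proteins precipitated but not cross-linked, which is probably why collagenase can then loosen the bodies while the brains stay whole.

Have your technician fix anesthetized larvae for several hours at room temperature in 2% TCA in PBST, meaning phosphate-buffered saline (PBS) plus 1% Triton X-100. Wash, and rock in 1 mg/mL collagenase in PBS for 10–20 minutes, washing with PBST at the first sign of disintegration. Gentle swirling in a Petri dish then frees the brains. Try a small batch first to find how many spares you need. Block, and use both primaries at 1:1,000, followed by fluorescent secondaries. Both targets stain well, but bright-field anatomy will be indistinct, so write the students' exercise around the fluorescent tracts.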